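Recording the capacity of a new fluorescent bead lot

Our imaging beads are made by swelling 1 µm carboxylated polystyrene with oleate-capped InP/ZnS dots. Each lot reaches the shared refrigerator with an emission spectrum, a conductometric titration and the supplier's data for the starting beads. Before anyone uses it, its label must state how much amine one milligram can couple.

Most people would copy the titration or the supplier's capacity, but both can overstate it. The dots settle at the surface and apparently block carboxyls, sometimes leaving about a third of the capacity while titration rises. That fraction is not established for our materials, so measure each lot.

1. Take replicate 5 mg samples of loaded and starting beads. Include no-EDC and solvent-only controls to expose adsorption and swelling effects.
2. Activate with excess EDC/sulfo-NHS in MES, pH 5, for an hour, to match real coupling chemistry.
3. React overnight with the cleavable amine N-APPA in phosphate, pH 8. Check a higher dose, because capacity requires saturation.
4. Wash off unbound reporter, then add 4 mM TCEP for 45 minutes to release 2-thiopyridone.
5. Pellet, wash twice and read the pooled supernatants at 343 nm, because beads scatter and absorb light.
6. Label the lot with 10⁶AV/(8,000lm) nmol/mg, using the loaded sample's blank-corrected absorbance A, volume V (mL), path l (cm) and mass m (mg).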